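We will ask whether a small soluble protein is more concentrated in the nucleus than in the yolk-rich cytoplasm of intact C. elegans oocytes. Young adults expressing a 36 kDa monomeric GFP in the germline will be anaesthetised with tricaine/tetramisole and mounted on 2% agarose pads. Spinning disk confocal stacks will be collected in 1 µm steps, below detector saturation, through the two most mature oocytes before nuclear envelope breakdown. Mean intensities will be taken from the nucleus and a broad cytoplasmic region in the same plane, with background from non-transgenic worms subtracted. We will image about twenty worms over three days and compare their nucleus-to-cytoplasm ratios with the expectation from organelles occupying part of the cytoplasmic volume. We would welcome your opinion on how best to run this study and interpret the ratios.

The natural expectation is a ratio above one without any active transport. Yolk granules, lipid droplets and other organelles exclude GFP, so a broad cytoplasmic region averages bright cytosol with dark inclusions. If they occupy a fraction f of the volume, equal concentrations in cytosol and nucleoplasm give a ratio near 1/(1 − f). For illustration, 30% occupancy gives roughly 1.4.

A cryptic nuclear localisation signal could also brighten the nucleus, but import would have to compete with passive leakage. A 36 kDa monomer can cross nuclear pores over minutes, while oocytes mature over hours. GFP is also a standard passive marker with no recognised import signal, so appreciable pumping is unlikely.

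Measure near the nuclear midplane, avoid any nucleolus, average the two oocytes within each worm, and use an independent estimate of organelle volume. The volume-exclusion interpretation holds: a ratio matching that prediction means more GFP per total volume in the nucleus, but about the same concentration in the fluid accessible to it.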